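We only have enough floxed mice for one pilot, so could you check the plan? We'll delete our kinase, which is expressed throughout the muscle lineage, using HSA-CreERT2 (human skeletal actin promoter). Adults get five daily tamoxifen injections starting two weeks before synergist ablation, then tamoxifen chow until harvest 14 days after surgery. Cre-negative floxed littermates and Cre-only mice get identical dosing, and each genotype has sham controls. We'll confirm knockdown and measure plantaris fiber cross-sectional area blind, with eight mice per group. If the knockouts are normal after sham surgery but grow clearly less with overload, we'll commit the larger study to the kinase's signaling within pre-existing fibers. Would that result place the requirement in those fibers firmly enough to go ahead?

Your controls cover the familiar problems. Identical dosing accounts for tamoxifen, Cre-only mice account for Cre toxicity, and normal shams would argue against baseline atrophy. A clear growth deficit would therefore implicate the kinase, leaving the question of which cells had lost it.

During the injections, HSA-CreERT2 should recombine in existing fibers and spare quiescent satellite cells, where the promoter is off. But synergist ablation activates satellite cells, and their progeny turn on skeletal actin as they differentiate. With tamoxifen still arriving in the chow, you should expect deletion in those differentiating cells and in any new or regenerating fibers they form, though labs have reported mixed results on this.

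That matters because your kinase is expressed throughout the lineage. Leftover protein might carry those cells through fusion, but you can't count on it lasting through days of subsequent growth. Ablation can produce appreciable regeneration and new fiber formation, so stunted young fibers could lower mean cross-sectional area even if the kinase did nothing in pre-existing ones. Shams would look normal because they recruit few satellite cells, and confirming knockdown wouldn't separate the two explanations.

Stopping tamoxifen before surgery largely closes this route, and deletion in existing myonuclei is permanent. The cost is that newly fused nuclei will bring intact alleles and could partly restore the kinase. That would make normal growth harder to interpret, but a deficit, which is the result you intend to act on, would point much more firmly to pre-existing fibers.

As designed, then, the pilot wouldn't place the requirement firmly enough. Drop the chow in all groups and keep the five injections. Since your schedule leaves only about ten days for tamoxifen and its metabolites to clear, also move the injections earlier to allow about four weeks before surgery. If the deficit appears under that schedule, go ahead with the larger study.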